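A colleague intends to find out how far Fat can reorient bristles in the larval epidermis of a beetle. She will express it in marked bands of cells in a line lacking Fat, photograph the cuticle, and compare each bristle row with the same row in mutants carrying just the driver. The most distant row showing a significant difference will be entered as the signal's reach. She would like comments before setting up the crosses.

Add larvae lacking the binding partner, Dachsous, both with and without the Fat transgene. They reveal how much a row shifts when the pair cannot bind. In the abdominal skin of mutant Drosophila larvae, rows two cells out shift weakly even then, which makes one cell the best bet for the range. Beetles may differ, but the present plan would count any such shift as reach.

The added mutant needs its own driver-only baseline because the two mutants may start with different bristle patterns. Keep the construct identical and the backgrounds matched, measure distance by cell outlines, and score coded images. Check that bristles next to the band do not clearly reorient without Dachsous.

Then try (transgene effect in the Fat-lacking line) − (transgene effect in the Dachsous-lacking line) for every row, with a confidence interval across larvae. This treats nonspecific effects as additive and alike in both lines, which is an assumption.

I recommend proceeding with all four genotypes and accepting a distant row only when it clearly exceeds the control and follows the intervening rows.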